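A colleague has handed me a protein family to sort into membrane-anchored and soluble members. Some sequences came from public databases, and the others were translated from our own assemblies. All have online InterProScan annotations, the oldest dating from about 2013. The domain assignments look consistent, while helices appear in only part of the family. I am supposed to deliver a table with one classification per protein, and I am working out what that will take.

Above all, I need a transmembrane prediction that I know was really computed, so I will put every original sequence through TMHMM and SignalP myself. The existing domain assignments can stay.

I cannot simply copy the old negatives. Back then, the web service could drop helices without warning whenever a sequence was identical to one in UniProt, although it reported them after a one-residue edit. Licensing was the reason given, and recognized sequences probably received stored results lacking those predictors. Even our own assemblies could encode exact matches. For now, those negatives go down as undetermined.

If I end up restricted to InterProScan, I will turn off precalculated lookup or make one conservative change in a working copy, clear of the ends, hydrophobic stretches and catalytic motifs. The evidence here is slim and versions may differ, so I would first try a known UniProt membrane protein with and without an edit.

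Then I will check the termini against homologs. I will write "predicted soluble" only for complete proteins in which a real run finds no anchor.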